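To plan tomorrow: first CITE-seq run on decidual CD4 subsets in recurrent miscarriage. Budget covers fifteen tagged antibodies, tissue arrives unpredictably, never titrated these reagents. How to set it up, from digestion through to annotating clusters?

I'll freeze tomorrow's digest and titrate first, then batch cases with controls.

1. I'll wash, mince and digest in collagenase IV (1 mg/ml) with DNase I (50 µg/ml) for 30 minutes at 37°C, checking epitope survival on blood.
2. My fifteen are CD4, CD25, CD26, CD127, CD45RA, CD45RO, CD69, CD103, CD39, PD-1, TIGIT, ICOS, HLA-DR, CXCR3 and CD161.
3. I'll titrate four twofold dilutions by flow, detecting tags with a complementary fluorescent oligo.
4. After Fc blocking, I'll stain for 30 minutes on ice, wash three times, sort live CD4 T cells using noncompeting clones, and load about 15,000.
5. I'll remove doublets, normalise proteins with dsb, cluster on both modalities, and compare by donor. I'll annotate Tregs by FOXP3, IKZF2, high CD25 and low CD26, since some decidual Tregs express CD127. PD-1 high clusters lacking FOXP3 are probably conventional effectors. These patterns may not hold everywhere, including miscarriage, so I'll check them against Treg and effector transcripts.

If thawing loses too many cells, I'll run fresh.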